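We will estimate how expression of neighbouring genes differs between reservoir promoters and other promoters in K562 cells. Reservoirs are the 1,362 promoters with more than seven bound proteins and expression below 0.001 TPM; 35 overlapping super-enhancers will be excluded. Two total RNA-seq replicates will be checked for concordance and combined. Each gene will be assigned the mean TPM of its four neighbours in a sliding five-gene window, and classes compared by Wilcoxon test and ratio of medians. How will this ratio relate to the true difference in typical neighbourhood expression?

Your classes differ by definition in the central gene's expression, so including that gene would automatically pull reservoir windows down. You average only the four neighbours, which removes this bias. Library-wide TPM scaling also cancels in the ratio, because both classes come from the same data.

The window could still mask a difference, since a mean of four skewed values is often dominated by the highest. An effect confined to one weakly expressed adjacent gene would be diluted. However, a twofold shift across the neighbourhood doubles the mean and passes intact into the ratio of medians, and the median limits the influence of occasional extreme windows. For the neighbourhood-level quantity you want, the averaging is appropriate.

Overlapping windows also mean that some reservoirs contribute zeros to other promoters' scores. With 1,362 reservoirs among tens of thousands of promoters, this touches a minority of windows, and those zeros are real features of their neighbourhoods. The overlap makes the Wilcoxon P value somewhat optimistic but should scarcely bias the ratio.

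Your ratio should therefore approximate the true fold difference in typical four-neighbour expression, in both direction and size. A value near one would mean that typical neighbourhoods are similarly expressed at this scale.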